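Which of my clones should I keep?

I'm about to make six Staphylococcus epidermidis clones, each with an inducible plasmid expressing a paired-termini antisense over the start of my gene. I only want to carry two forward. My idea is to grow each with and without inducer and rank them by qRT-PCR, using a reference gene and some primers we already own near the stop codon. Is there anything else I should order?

Order a pair that crosses the end of the antisense-covered stretch, with one primer within it and the other entirely past it. Check that this holds for all six clones.

Your existing primers could make you throw away a good construct. With these antisense RNAs, signal can almost vanish where they bind and stay near normal further along. Putting both primers inside the covered stretch would amplify the antisense and plasmid, whereas the crossing pair needs a site that neither has. Confirm that plasmid alone is negative and that inducer has no effect on an empty-vector strain's signal.

Harvest early and late, since apparent silencing can wear off in hours. Subtract reference Ct from target Ct, subtract the uninduced difference from the induced one, and take 2^(−ΔΔCt) as the fraction of signal left.

Experience differs from lab to lab, so try both pairs on your own induced RNA, uninduced RNA and a half-and-half blend made before reverse transcription. A blend well under the linear average means assay interference could be flattering that clone.

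Choose your two with the crossing pair. Where the blend reads low or neither pair shows a drop, let protein or activity decide.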